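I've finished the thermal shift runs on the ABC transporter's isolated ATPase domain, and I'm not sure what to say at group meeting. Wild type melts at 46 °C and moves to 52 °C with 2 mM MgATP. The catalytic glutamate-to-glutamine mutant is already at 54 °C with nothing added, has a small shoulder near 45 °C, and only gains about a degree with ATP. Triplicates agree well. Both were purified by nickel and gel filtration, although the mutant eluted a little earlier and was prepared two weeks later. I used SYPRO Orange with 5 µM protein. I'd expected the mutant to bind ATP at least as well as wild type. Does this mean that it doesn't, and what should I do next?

No. My best bet is that the mutant purified with ATP already bound. Glutamate-to-glutamine ABC domains often trap ATP as a sandwich dimer, which would explain the high melting temperature, earlier elution and small additional shift. The 45 °C shoulder would be a nucleotide-free fraction, melting much like wild type.

I'd check in this order:

- Compare the UV spectra. Clean protein has an A260/A280 near 0.6, and bound nucleotide raises it. Confirm by heating equal amounts, spinning out the protein and looking for a 259 nm peak in the supernatant.
- Look at your existing curves. If ATP removes the shoulder, that supports an empty fraction that can bind.
- Run both proteins on gel filtration on the same day, with MALS if available, to test for a dimer and exclude column drift.

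If nucleotide is present, try EDTA and extended dialysis, or alkaline phosphatase followed by repurification. Then check the spectrum and repeat the melt with an ATP titration. If it's absent, consider intrinsic stabilisation or a prep difference, make both proteins side by side, and measure binding by ITC or mant-ATP.

At group meeting, say that wild type binds nucleotide and the mutant looks preloaded, pending those checks. Thermal shift size alone can't rank their affinities.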